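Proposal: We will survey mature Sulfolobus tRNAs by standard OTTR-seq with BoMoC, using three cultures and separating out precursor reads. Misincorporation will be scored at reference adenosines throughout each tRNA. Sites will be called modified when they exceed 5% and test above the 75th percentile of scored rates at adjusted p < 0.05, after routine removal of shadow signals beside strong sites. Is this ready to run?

Review: Most readers would worry that immature transcripts will dilute the signal, but precursor reads are already excluded.

I looked harder at the single cutoff. Whenever many unremarkable objects are screened, background that crosses the threshold accumulates as false events. Daily imaging of developing synapses suffers similarly, since spots that simply wander are tallied as losses and gains. In archaeal OTTR-seq, the trouble comes from G and C, whose background often passes both 5% and a significance test. Those bases need a 10% cutoff, with weaker significant sites held at moderate confidence.

This proposal, however, scores only adenosines. Its background estimate is therefore already specific to the base, and a rate above 5% with adjusted p < 0.05 is the recommended criterion for A with this enzyme and protocol. Please proceed as written.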